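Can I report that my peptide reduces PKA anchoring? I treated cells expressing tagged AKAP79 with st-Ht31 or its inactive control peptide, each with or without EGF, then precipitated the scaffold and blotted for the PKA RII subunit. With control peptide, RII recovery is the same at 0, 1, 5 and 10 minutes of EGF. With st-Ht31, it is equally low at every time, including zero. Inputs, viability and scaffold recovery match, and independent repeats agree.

Yes, the straightforward interpretation fits your data.

These experiments become tricky when stimulation itself dissolves the complex. An inhibitor may then preserve an interaction that control cells lose. For example, overexpressed KSR1 can shed calmodulin after EGF, but it keeps roughly its resting amount when CGS9343B is present. Someone looking only at stimulated samples could conclude that the antagonist strengthens binding.

Your control series is flat, so EGF is not releasing RII over the period you examined. Your peptide also lowers recovery before any EGF is added. That is ordinary disruption of a resting complex, and it agrees with the way Ht31 competes with anchoring proteins for RII.

Go ahead and divide the background-corrected RII signal by precipitated AKAP79. Express each value relative to the unstimulated control peptide sample, and show the independent repeats with the size and uncertainty of the reduction. Include the input blots. You can state that st-Ht31 reduces RII association with AKAP79 in these cells, whether or not EGF is present.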